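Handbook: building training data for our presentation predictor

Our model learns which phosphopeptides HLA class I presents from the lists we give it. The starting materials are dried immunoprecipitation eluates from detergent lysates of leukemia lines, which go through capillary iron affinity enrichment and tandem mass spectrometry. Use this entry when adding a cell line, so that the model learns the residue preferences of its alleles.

Above all, clean up on a hydrophilic interaction (HILIC) tip. C18 can drop water-loving peptides and pass along signal-suppressing polymers, and the model would learn those losses as biology.

1. Incubate the dried eluate with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8)/2 mM MgCl₂ for one hour at 37 °C, then dry. Undigested DNA can obstruct capillaries. For fresh preparations, digest during lysis, since late digestion can leave histones.

2. Load and wash on an equilibrated polyhydroxyethyl aspartamide tip in 90% acetonitrile/20 mM ammonium formate (pH 3). Peptides stay while detergents pass.

3. Collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid, which leaves proteins behind.

4. Dry, then redry twice from methanol. In the hood, esterify twice with 80 µL anhydrous 3 M methanolic HCl so carboxylates cannot compete for iron. Stop each round at 15 minutes to limit side products.

5. Enrich on Fe-NTA and check standards spiked before cleanup. HILIC's advantage is thinly documented, so run a C18 portion alongside when possible.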